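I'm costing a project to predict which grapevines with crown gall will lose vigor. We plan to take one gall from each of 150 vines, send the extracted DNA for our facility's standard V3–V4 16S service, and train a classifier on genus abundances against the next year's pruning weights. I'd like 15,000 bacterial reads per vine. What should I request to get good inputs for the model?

Ask for a custom reverse primer. Standard V3–V4 libraries from galls are almost all host, so after filtering, your classifier would be learning from sparse, noisy counts.

Have the facility align against grapevine organelle rRNA genes and select a primer ending on a conserved bacterial base that differs in chloroplast. That nearly clears chloroplast reads, but you will still pay for mitochondrial ones. Check in SILVA that likely predictors are covered, as nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes are predicted to be missed.

Also specify one phosphorothioate bond between the last two bases, or non-proofreading Taq, because proofreading enzymes can undo the mismatch. Support for this comes from other templates, and the chloroplast benefit isn't established. For unclear reasons, the grapevine design works apparently unprotected in one proofreading mix, but I wouldn't stake 150 samples on that.

Success varies between labs, so first submit three extracts and a blank for both primer pairs, with identical polymerase and cycling. Request separate bacterial, chloroplast and mitochondrial counts. If suppression holds, divide 15,000 by the lowest bacterial fraction and order that many usable reads per vine.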